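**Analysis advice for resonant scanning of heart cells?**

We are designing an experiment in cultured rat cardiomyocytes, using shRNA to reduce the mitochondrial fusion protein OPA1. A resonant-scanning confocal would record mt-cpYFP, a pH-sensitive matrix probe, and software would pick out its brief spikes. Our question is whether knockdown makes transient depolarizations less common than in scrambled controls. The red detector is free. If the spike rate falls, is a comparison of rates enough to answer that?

**Best answer**

Put that red detector to work first. Your spike rate depends both on how often mitochondria depolarize and on how often a depolarization produces a visible spike. In cultured mouse embryonic fibroblasts, complete OPA1 knockout almost abolishes detectable matrix pH flashes while leaving depolarization frequency near normal. Findings vary among labs, and the effect isn't established for knockdown, heart cells or cpYFP. If it carries over, you would credit the shRNA with preventing events that are still happening.

Load the potential dye TMRM at a low, nonquenching concentration suited to your myocytes, and acquire both colors together. With the cpYFP channel hidden, mark sudden TMRM losses that recover and clearly exceed noise, rejecting contraction and focus artifacts. Collect a few dozen per group. Then reveal cpYFP and count how many have a spike at the same place and time.

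If that fraction is high in both groups, spike counts will serve under those conditions. If it is low or unequal, report it and take your depolarization rates from TMRM.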